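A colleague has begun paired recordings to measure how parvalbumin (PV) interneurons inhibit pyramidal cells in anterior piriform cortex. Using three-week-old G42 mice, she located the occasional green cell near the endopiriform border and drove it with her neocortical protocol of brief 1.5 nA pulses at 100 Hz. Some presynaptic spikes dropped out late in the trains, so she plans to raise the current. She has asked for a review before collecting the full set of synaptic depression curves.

The main concern is which neurons she is stimulating. When a line labels few cells in a new region, or labels them in unexpected places, they may belong to another type. G42 marks fast-spiking PV cells in neocortex, but its piriform cells adapt strongly and have resistances near 450 MΩ, spikes about 1 ms wide and maximum rates around 70 Hz. Dropped spikes are unsurprising, and extra current will not make these synapses representative of PV inhibition. She should do the following.

1. Compare the density and depth of G42 labeling with PV-Cre labeling or PV staining. Expect G42 cells to be several times scarcer and mostly deep.

2. Characterize each cell with steps sized as the desired voltage change divided by input resistance. At 450 MΩ, a 4.5 mV change needs only 10 pA. Use 5–10 pA increments for passive properties and about 10 pA near rheobase. Sample at 20 kHz, or faster for fast-spiking controls.

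3. Patch green neocortical cells in the same slices. If they show the usual 0.4 ms spikes and rates around 200 Hz, poor tissue or technique is an unlikely explanation.

4. Record piriform PV-Cre cells as the local benchmark. For all cells, measure resistance, time constant, rheobase, spike half-width, maximum rate, last-to-first interspike interval ratio, sag at −50 pA and interval variability. Convert each measure to z = (value − pooled mean)/pooled standard deviation, then cluster with Ward's method. If piriform G42 cells group separately, report their connections separately.

5. Stain for PV, since its expression in piriform G42 cells is unsettled. Collect the main dataset with PV-Cre, in which nearly all labeled piriform cells are PV-positive.

The expected values, particularly density and rheobase, rest on thin evidence from young mice, so her own controls should decide. Scarcity alone is only a warning: the somatostatin reporter GIN is also sparse here, yet its cells remain regular-spiking.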